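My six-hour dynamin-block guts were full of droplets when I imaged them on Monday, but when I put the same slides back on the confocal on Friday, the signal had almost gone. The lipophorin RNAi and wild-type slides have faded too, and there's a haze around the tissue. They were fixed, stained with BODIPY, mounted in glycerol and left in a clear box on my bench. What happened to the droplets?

The droplets are most likely still there and have lost their dye. BODIPY isn't fixed in place, and since every genotype faded, this points to storage and doesn't undermine Monday's images.

There are three likely contributors, in this order:

1. Dye leached into the glycerol, which would explain the haze. Image within a day of mounting.
2. Four days of light bleached it. Keep slides in the dark at 4°C.
3. Some lipid spread or fused, because formaldehyde doesn't crosslink neutral fat. Use spacers so the coverslip can't squash the gut.

To check, look at a dynamin slide with DIC or brightfield. Round, refractile bodies where Monday's signal was mean the droplets survived. If so, float off the coverslip in PBS, wash, restain with about 1 µg/ml BODIPY 493/503 for 30 minutes, rinse and image that day. Avoid detergent and alcohol, which can extract lipid. If the droplets are gone or misshapen, you'll need fresh guts.

Use Monday's images for quantification and treat restained slides as qualitative. Next time, fix in 4% formaldehyde for 20 to 30 minutes and image all genotypes in one session. If the confocal isn't free, hold the fixed guts unstained in PBS at 4°C for a few days and stain on the day.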